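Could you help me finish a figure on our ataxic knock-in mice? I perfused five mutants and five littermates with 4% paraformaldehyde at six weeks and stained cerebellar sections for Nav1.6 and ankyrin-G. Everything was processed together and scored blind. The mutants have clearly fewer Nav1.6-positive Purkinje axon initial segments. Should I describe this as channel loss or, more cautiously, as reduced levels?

Claim neither until you have restained. Paraformaldehyde or a weak antibody can hide channel that is present, sometimes more in one genotype, and blinding cannot correct that. Your whole deficit could vanish with better detection.

1. Perfuse new mice with PBS, then 3% glyoxal, 0.75% acetic acid and 20% ethanol at pH 5.0. Postfix overnight in that mixture.
2. Cryoprotect in 10% and then 30% sucrose, overnight each, and cut 20 µm frozen sections.
3. Pilot Nav1.6 antibodies and dilutions on controls until nearly every Purkinje initial segment is positive.
4. Stain both genotypes for Nav1.6 and Kv1.2. Find each segment by its surrounding Kv1.2-positive basket cell pinceau, because ankyrin-G crowds the granule layer. Confirm that mutants retain pinceaux.
5. For each mouse, calculate 100 × Nav1.6-positive segments / Kv1.2-identified segments.

If the gap closes, drop the claim, although sodium current could still differ and would need recording. How much glyoxal helps independently of the antibody is unknown. You can check by comparing fixatives with the same antibody and landmark.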